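A neurophysiologist would naturally assume that a cell still firing after twenty minutes in a channel blocker does not need that channel. Yet in thick, cool slices of spinal cord, one such drug can require about ninety minutes, probably in part because it seeps inward slowly. Any sluggish effect can pass for no effect if the measurement ends first.

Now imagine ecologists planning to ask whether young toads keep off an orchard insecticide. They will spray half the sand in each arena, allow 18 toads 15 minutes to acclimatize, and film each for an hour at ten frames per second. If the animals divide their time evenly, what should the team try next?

This experiment also stops by the clock, whether or not its subjects have finished responding. The apparently indifferent toad is the counterpart of the firing neuron, though its reasons differ. Some toads do not move for the first hour, and preference may depend on where they finally rest. The team could wrongly announce that toads stay on sprayed ground.

The next thing to try is a full day. A product that gives roughly 50% occupancy at first can give a quarter or less over 24 hours, and the first hour's error bars cannot exclude that. Faster filming will not help. The team should record day and night, using infrared in the dark, note positions every 15 minutes, and carry on if the running average is still moving.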